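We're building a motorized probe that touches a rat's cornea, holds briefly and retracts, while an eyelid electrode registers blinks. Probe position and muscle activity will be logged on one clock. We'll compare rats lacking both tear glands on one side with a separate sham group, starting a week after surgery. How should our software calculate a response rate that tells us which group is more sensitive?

Ordinarily one window spans the whole touch, but that mixes pressure blinks with retraction blinks. In filament-tested male Wistar rats at one week, dry eyes blink less than the opposite sham eyes under pressure yet often blink on release, so mixing suggests hypersensitivity.

Check whether your rig and design behave likewise. Program fixed hold and post-retraction windows, and output the percentage of touches with a blink in each and in either. Compare groups at every session. If the hold and combined results conflict, report both, without inferring hypersensitivity from the combined rate alone.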